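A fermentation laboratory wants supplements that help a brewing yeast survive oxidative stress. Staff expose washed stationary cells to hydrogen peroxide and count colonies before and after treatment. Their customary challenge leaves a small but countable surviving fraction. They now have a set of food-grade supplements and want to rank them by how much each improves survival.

Let s(d) be final CFU / initial CFU for unsupplemented cells at dose d. Suppose a supplement saves a fraction r(d) of the cells that would otherwise die. Supplemented survival is then s + (1 − s)r, so protection is

P = log10[1 + (1 − s)r / s].

Wherever killing plateaus, s is constant, but nothing requires r to be. If excess peroxide overwhelms the process that the supplement blocks, r and P approach zero while control plates look unchanged. Replicating the customary challenge would only measure that zero more precisely.

The best screening dose therefore gives full killing with the least excess. Titrate peroxide at fixed culture age, density, temperature and duration, and select the start of any plateau above the detection limit. Measure P = log10(S_supplemented / S_control) there and at a high dose, then compare them with confidence intervals before rejecting anything. Check whether supplements simply remove the peroxide.

Such masking can cost about three logs in glucose-induced death. Peroxide also changes its mode of killing with dose, but similar masking is an inference that this comparison tests.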